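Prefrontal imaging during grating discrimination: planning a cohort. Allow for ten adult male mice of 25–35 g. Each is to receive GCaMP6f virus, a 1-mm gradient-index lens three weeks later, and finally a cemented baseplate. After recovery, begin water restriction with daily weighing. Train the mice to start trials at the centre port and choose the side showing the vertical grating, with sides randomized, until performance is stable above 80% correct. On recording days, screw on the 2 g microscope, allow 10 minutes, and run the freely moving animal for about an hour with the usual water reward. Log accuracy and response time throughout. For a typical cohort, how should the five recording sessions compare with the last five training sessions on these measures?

Let's separate what the mice already live with from what is new on recording day. Virus, lens and cement could cause inflammation, and the lens displaces some prefrontal tissue. But all three precede training, so their effects are present in both sets of sessions, and the mice reach criterion with them in place. Water restriction and reward also stay the same. That leaves the microscope with its cable, its light, and the handling needed to attach it.

We start with the load, which could slow or distract a mouse. Two grams is about 6–8% of body weight, a little more after restriction, and adult males generally carry that well. To change the result, it would have to hinder head turns or port entry, or tire the animal within an hour. These trials involve short, well-practised movements by a thirsty mouse, so with a slack cable and enough clearance at the ports, we expect little cost.

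Next, the blue excitation light could heat tissue or leak out and compete with the gratings. At ordinary imaging power, heating is slight and the light is directed into the brain. Any small leak carries no information about the correct side and is unlikely to mask an easily seen grating.

Finally, screwing on the microscope means brief restraint. Ten minutes should be enough for an animal handled daily to resume working. Anaesthesia could leave some sluggishness, but the plan doesn't call for it.

So we should expect the five recording sessions to look much like the last five training sessions, with accuracy still around or above 80% and similar response times. There may be slight slowing early in the first session, but a sustained deficit is unlikely. We can proceed as planned and use each mouse's logged training performance as its baseline.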